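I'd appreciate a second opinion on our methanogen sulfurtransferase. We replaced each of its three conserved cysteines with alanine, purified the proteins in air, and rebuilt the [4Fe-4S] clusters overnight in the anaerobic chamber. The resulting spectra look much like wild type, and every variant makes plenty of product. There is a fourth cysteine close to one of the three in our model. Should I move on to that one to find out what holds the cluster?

Keep your original three as candidates. A true ligand can be removed while leaving well over half the activity, probably because the rebuilding step supplies enough iron and sulfide to load a damaged site. Few enzymes have documented behavior like this, so test the explanation directly.

First, purify fresh samples with identical air exposure and take spectra before adding any iron. Express each A410/A280 as a fraction of the wild-type value. Repeat after reconstitution and desalting, at matched concentrations. Low initial absorbance followed by recovery would expose the defect your present spectra miss.

Second, build every pairwise double and the triple. Confirm that they fold, then assay equal amounts under conditions linear in enzyme and time. Much weaker doubles and an almost inactive triple would support your assignment. Use the reconstituted triple to estimate background, and verify cluster type by EPR and iron and sulfide analysis.

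Finally, replace the fourth cysteine alone and together with its conserved neighbor. A sharp extra loss in that pair would suggest it stands in for the neighbor, whereas a modest loss would argue against that.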